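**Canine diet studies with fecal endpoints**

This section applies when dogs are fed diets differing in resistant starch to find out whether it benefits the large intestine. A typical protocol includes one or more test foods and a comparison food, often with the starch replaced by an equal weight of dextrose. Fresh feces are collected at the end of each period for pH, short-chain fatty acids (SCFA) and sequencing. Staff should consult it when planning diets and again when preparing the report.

Steps 3 and 4 matter most, because an unwell comparison group can create a convincing false benefit.

1. **Base the control on digestible starch.** Use pregelatinized starch or a thoroughly extruded version of the test recipe. Dextrose near 45% can give dogs diarrhea, probably through osmosis, and no safe level is known.
2. **Pilot that control and assay all finished foods.** Published experience is mixed and the alternatives are not guaranteed, so test tolerance in our dogs. Include several resistant starch levels. Remember that glucose-based assays may register dextrose as starch and that ground samples imperfectly predict colonic supply.
3. **Assess tolerance before fermentation.** Make a table of stool score, fecal dry matter, intake and weight change per diet. Aim for 3.5–4 on the scale of 1 (liquid) to 5 (hard). Fecal output can mislead because watery stool drains away.
4. **Draw starch conclusions only from tolerated diets.** Diarrhea can itself produce high pH, low SCFA and an altered community. Where the control caused it, report it as the likely origin of those differences and analyze the other diets separately. In a two-diet design, declare the resistant starch effect undeterminable. Where a high-sugar control lacks stool records, say that diarrhea is still a likely explanation. Normal control stools ease the concern.
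5. **Express SCFA per gram of dry feces.** Divide the wet value by the dry matter fraction, using 0.30 for 30% dry matter. This adjusts for water but leaves the other consequences of diarrhea.
6. **Compare each diet with every other.** When test foods cluster and only the control stands apart, investigate the control.
7. **Interpret diversity with clinical signs.** Dogs with diarrhea can have higher Shannon values.
8. **Word small effects cautiously.** Below roughly 2% resistant starch, even fourfold differences may do little to total SCFA or microbiota. Note any processing differences, and do not conclude that resistant starch never helps.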